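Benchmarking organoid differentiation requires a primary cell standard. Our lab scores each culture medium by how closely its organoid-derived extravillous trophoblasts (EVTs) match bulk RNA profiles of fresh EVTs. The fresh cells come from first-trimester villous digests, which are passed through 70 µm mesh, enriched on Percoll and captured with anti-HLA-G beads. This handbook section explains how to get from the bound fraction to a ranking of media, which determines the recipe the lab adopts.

The ranking depends chiefly on the standard's purity. The beads also bring down weakly HLA-G-positive syncytiotrophoblast fragments, each containing many nuclei and correspondingly more RNA. A standard made from the unsorted eluate can therefore reward a medium for producing syncytium.

1. **Chill the bound fraction in about 1 mL of buffer.** The cells must stay intact until they have been sorted.
2. **Examine several hundred objects using Hoechst and bright field.** Record sizes and nuclear counts. Fragments usually have 5–15 nuclei and measure 25–80 µm, while EVTs are smaller and mononucleated. Repeat this for every donor, since digests probably differ.
3. **Sort by size under the microscope.** Use a micropipette to lift fragments from a shallow layer of suspension, because further magnetic selection may keep both populations. Bank the fragments as a syncytial standard.
4. **Test filtration only when there are too many to lift.** Start around 20 µm and examine both sides of the mesh, since large EVTs may be held back. Hand sorting has limited published support, and filtration still needs validation.
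5. **Verify the cleanup.** A fragment-free count of 600 objects places contamination under roughly 0.5% with 95% confidence. Stain spare cells for HLA-G and hCGβ as an independent check.
6. **Wash and lyse without delay to preserve RNA.** Use two 5-minute spins at 300 × g and 4°C, with 1 mL of cold PBS between them.
7. **Qualify each library.** Require high HLA-G and MMP2 and much lower CGB-family expression than in the banked fragments. Review VIM, CD68 and HBB for stromal, macrophage and red cell material. CSH1 and PSG expression alone is no reason for rejection, because true EVTs show it.
8. **Score the media against both standards.** Correlate normalized log expression over genes that distinguish the two. Prefer the medium whose cultures consistently resemble the cleaned EVTs most and the fragments least, since this separates EVT differentiation from unwanted fusion.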